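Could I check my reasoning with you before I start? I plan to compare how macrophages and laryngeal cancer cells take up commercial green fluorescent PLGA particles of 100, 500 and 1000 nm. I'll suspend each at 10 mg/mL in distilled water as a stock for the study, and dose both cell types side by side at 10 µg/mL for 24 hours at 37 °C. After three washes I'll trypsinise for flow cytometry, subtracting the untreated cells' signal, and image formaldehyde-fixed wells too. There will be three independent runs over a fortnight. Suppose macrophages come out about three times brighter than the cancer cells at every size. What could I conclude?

The signal starts as dye in the stock, where it could fade or leak over a fortnight. That might lower later readings, but both cell types receive the same suspension on the same day, so a shared loss cancels from their ratio. Ageing would have to push the signal near background to distort it much.

In culture, released dye could stain cells directly, or particles could stick without entering. Either would have to supply much of the signal to explain a threefold gap. PLGA degrades little in 24 hours, washing and trypsin remove much surface material, and the images can distinguish intracellular puncta from diffuse staining or surface rims.

At harvest, trypsin may leave firmly attached macrophages behind. Those recovered would have to be about three times brighter than the whole population to create the difference, which is unlikely, and the fixed wells provide a comparison without detachment. Subtracting each cell type's untreated signal then handles autofluorescence.

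The reasonable conclusion is that these macrophages accumulate about three times as much particle material per cell as the cancer cells at each size, consistent with their phagocytic role. This describes net accumulation over 24 hours, including any dilution by division. It does not imply equal uptake across sizes, since particle number, brightness and settling differ.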